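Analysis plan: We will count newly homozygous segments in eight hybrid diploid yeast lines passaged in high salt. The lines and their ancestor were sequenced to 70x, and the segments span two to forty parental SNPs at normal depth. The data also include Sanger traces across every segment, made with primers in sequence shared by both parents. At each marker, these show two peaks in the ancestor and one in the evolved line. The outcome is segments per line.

The natural first choice is to count every segment and divide by eight, and we will do exactly that. Segments with fewer than ten SNPs would be withheld if they rested only on diploid short-read calls, because neighboring markers can share alignment errors that imitate homozygosity. Here, Sanger traces independently establish each segment, and the ancestral double peaks show that both alleles amplify. No marker minimum or spore sequencing is therefore needed. We will report the overall mean, with short and long segments also shown separately.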